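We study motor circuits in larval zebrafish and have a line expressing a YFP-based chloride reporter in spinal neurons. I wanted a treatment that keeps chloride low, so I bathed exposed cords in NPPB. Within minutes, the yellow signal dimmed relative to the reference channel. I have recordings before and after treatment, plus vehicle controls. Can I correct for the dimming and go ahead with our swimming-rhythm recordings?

That correction might erase a real chloride increase. Although acid dims YFP, NPPB can also depolarize neurons, encouraging entry through channels that are still conducting. The passive target is external chloride × 10^(Vm/59), with Vm in millivolts near room temperature, so even 10 mV adds around 50 percent.

I would proceed in this order.

1. Silence spiking with tetrodotoxin and follow NPPB alone to a plateau.
2. Do the same in saline with chloride lowered to approximately the intracellular level, starting near 8 mM and substituting gluconate. Allow time for exchange within the cord. Dimming that is abolished argues for entry, while dimming that continues implicates pH or the drug's optical properties. Measure pH independently, since this saline can alter it.
3. Use gramicidin recordings to compare voltage before and during treatment with the chloride reversal potential.

That comparison matters especially in larvae, because young neurons may keep reversal above membrane potential, ruling out passive influx. The idea rests on limited culture evidence, so test it under voltage clamp. If chloride does rise, choose another treatment.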